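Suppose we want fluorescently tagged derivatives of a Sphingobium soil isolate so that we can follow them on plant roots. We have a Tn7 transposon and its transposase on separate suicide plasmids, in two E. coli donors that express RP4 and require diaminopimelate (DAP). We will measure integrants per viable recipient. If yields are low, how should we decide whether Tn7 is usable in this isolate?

Most people would repeat the three-strain mating and abandon Tn7 if the plates stayed bare. But consider what produces a colony. Both plasmids must enter one cell, transposase must be expressed, and the transposon must insert and confer resistance. A shortfall anywhere lowers the count, so bare plates cannot single out transposition.

Nor do RP4-expressing donors guarantee success. In one wild-type Rhodobacter sphaeroides background, such matings can yield nothing, yet an additional conjugal helper recovers integrants. It also raises recovery in Novosphingobium aromaticivorans. The reason is unknown, and your isolate needs its own test.

Split one recipient culture and mate it with and without a DAP-requiring helper carrying pEVS104, in triplicate. Include a no-transposase control for background resistance. Plate without DAP, both with and without selection, then divide integrants by viable recipients and confirm insertions by junction PCR.

Keep the helper if that ratio is clearly higher, which demonstrates benefit without explaining it. Two failures are inconclusive. In that event, check the donors and selection, then try pre-expressing tnsABCD from a curable plasmid that replicates in your isolate.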